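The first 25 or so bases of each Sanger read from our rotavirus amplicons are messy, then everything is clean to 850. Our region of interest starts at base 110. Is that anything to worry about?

No, that's normal. The first 20 to 40 bases of a Sanger read are usually messy because the shortest fragments separate poorly in the capillary. Your region starts about 85 bases clear of that, and clean sequence to 850 is a good read.

Trim the messy start and anything ragged at the far end, then align as usual. Trimming shifts the numbering, so locate your region against the reference, and check any base change that matters on the trace itself. If you ever need those first bases, read from the other end or use a primer at least 50 bases further upstream.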